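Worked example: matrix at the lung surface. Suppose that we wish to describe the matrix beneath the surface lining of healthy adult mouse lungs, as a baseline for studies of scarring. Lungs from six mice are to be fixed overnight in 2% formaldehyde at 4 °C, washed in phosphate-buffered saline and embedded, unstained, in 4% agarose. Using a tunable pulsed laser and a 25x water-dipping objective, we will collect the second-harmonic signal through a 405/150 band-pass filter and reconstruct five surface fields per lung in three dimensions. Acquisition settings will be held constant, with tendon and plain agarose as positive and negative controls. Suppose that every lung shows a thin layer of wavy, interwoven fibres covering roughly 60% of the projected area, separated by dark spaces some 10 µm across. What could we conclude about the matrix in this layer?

I'll start with what generates the signal. Second-harmonic emission needs ordered structures without a centre of symmetry, which at the lung surface chiefly means fibrillar collagen. Wavy, interwoven fibres fit that well, and formaldehyde fixation preserves the signal.

My main concern is the dark spaces. Elastin, basement membrane collagen IV, laminin, fibronectin and proteoglycans give essentially no second-harmonic signal. Very thin collagen fibrils, and fibres running along the beam, can also be too faint to see. For this to matter, such material need only occupy a good part of the gaps, and that is likely: the mesothelium rests on a basement membrane, and the visceral pleura contains a substantial elastic network. A continuous sheet of mixed matrix could therefore look just like an open net. Tendon and agarose show that the instrument detects strong collagen signal with little background, but neither tests for these other components.

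I also wonder whether everything bright is collagen. The filter passes about 330 to 480 nm, so it accepts the second harmonic for excitation below about 960 nm, but it can also pass autofluorescence from elastin and fixed tissue, particularly with shorter excitation wavelengths. That could inflate the 60%, though it is unlikely to create the whole wavy network. A narrow filter at half the laser wavelength would separate most of it.

I would conclude that healthy lungs have a thin surface network of fibres consistent with fibrillar collagen, covering roughly 60% of the projected area at these settings. I could not conclude that the remaining 40% is empty, that the layer has 10 µm pores, or that its matrix is mostly collagen fibres. The gaps probably contain matrix that this method cannot see. For a scarring baseline, I would add a general protein label and stains for elastin, laminin or collagen IV, and fibronectin in the same fields.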